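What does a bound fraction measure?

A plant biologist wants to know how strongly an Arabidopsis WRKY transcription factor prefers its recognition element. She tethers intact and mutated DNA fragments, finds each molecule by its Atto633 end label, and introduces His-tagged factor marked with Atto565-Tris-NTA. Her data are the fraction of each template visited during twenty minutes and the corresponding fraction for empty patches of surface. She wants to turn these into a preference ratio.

Begin with what produces a spot. The protein's label can be held by the surface, by protein bound to DNA, or by the DNA's own dye, an interaction reported for this pair. Empty patches measure only the first route.

After accounting for the surface, let p be the fraction of templates truly bound and a the fraction independently showing dye-mediated events. A template stays blank with probability (1 − p)(1 − a), so the observed fraction is

f = p + (1 − p)a.

Suppose the true fractions were 0.50 and 0.10, with a = 0.30. She would see 0.65 and 0.37, and a fivefold preference would look less than twofold.

Two observed fractions cannot determine three unknowns, so she should eliminate a. Moving the dye farther along the DNA leaves it accessible, and bleaching leaves a product that may still stick. However, the dye is needed only until coordinates are saved. It can then be cut away, which dictates the procedure.

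1. Place a restriction site, such as NdeI, about six bases from the dye primer's 5′ end, and biotinylate the other primer. Verify that both templates are cut once, leaving the footprint and flanks tethered.
2. Load and map them sequentially in one field with fiducial beads. Minimize bleaching so that disappearance means cleavage.
3. Digest with the lasers off and the stage still. Choose conditions beforehand by following spot loss to a plateau against a no-enzyme control.
4. Flush out enzyme, fragments, and buffer. Reimage, correct drift, and discard positions that still fluoresce.
5. Start recording, inject the factor, and score saved positions within a radius set by measured offsets. Now f approximates p, and the ratio follows.
6. Stain a spare digested chamber to verify that DNA remains.

The interaction is known only qualitatively, on a polystyrene-coated surface, and its persistence after bleaching is untested. She should expose cut and uncut mutant DNA to labeled factor and to free label. If cutting changes nothing, she can omit it.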